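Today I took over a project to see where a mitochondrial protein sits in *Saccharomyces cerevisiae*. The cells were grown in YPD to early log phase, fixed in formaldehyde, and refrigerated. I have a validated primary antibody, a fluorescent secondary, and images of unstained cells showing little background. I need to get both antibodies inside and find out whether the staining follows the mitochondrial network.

My first question is whether I need to digest the wall. That step is unnecessary when Xfect carries protein into living *S. cerevisiae* or *Candida utilis*, where intact cells take up even β-galactosidase about as well as spheroplasts do. For such a job, I would put my time into buffer and growth phase.

These cells are fixed, however. There is no live uptake to improve, and my antibodies must diffuse to their targets. The wall obstructs that, so ordinary immunofluorescence with digestion is appropriate.

I will wash the cells into phosphate buffer containing 1.2 M sorbitol, add Zymolyase, and follow digestion by phase contrast, stopping when most look dull gray but keep their shape. After a gentle wash, I will settle them on polylysine slides, permeabilize them, and block with BSA. Then I will apply the primary, wash, apply the secondary, wash again, and mount.

A well without primary will reveal nonspecific secondary binding, and a known mitochondrial marker will tell me whether the patterns coincide.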